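A cocktail of glutamate receptor blockers is meant to silence rod and cone signals in isolated mouse retina. Yet the pathway that reports darkness can keep working, probably because one receptor type is incompletely blocked. The surviving response is then easily credited to a different light sensor.

Likewise, an antibacterial protein needs a surface sugar to make E. coli leak potassium. Delete an enzyme supplying that sugar's precursor, and leakage stays nearly normal, possibly because a little receptor suffices. In both cases, something weakened is counted as gone.

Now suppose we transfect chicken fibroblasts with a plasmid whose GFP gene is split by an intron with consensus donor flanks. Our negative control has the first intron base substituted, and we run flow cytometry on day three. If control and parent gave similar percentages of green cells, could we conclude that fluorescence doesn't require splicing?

Notice that our zero rests on one small alteration, and a sensitive readout can turn whatever activity survives into a large response. The substitution is our drug cocktail, and the many plasmid copies are our surplus of surface receptors. The control could read high, and we would dismiss splicing while looking at its product.

In human and mouse cells, changing either of the two supposedly invariant donor bases leaves a substantial green population when the flanks are consensus, probably because they still recruit the splicing machinery. Darkness takes two hits: both donor bases, or one plus a flank. For chicken cells, that is a suspicion to test. So change both bases, and run that construct beside the single mutant, the parent and reporter-free cells, all with a transfection marker. Compare intensities, and check for spliced RNA before concluding anything.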